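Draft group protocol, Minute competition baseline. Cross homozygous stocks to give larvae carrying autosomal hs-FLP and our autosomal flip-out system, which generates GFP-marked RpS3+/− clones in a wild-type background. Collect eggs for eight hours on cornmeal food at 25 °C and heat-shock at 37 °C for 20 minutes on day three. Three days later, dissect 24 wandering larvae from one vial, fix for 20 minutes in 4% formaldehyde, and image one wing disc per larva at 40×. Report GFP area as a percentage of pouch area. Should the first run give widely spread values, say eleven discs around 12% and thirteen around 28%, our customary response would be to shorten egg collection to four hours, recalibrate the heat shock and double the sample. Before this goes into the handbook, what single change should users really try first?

Eleven discs around 12% and thirteen around 28% would look to me like two populations, so I want to know what could split one vial roughly in half. An eight-hour collection does spread the age at heat shock, but I would expect that to give a continuum, especially as all the larvae are dissected at the wandering stage. Uneven heating could change the number of clones, yet larvae scattered through the food should experience a range of temperatures, with no obvious reason for two equal classes. Chance differences in clone number should also give one broad distribution. Doubling the sample would only define the two peaks better.

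Could something be segregating? The parents are homozygous and both constructs are autosomal, so there is no balancer class and no X-linked FLP reaching only half the offspring. Food and handling are shared. But the sex chromosomes still segregate, the protocol never records sex, and eleven to thirteen is just what I might get from an unsexed sample.

That explanation is biologically reasonable. Male and female larvae differ in growth, final disc size and developmental timing, and any X-linked modifiers from the parental stocks are inherited differently by sons and daughters. Dividing by pouch area corrects for size, but not for a difference in clone induction, growth or elimination. I cannot tell from these numbers that sex is responsible, or which sex would be higher. It is, however, the one evident fifty-fifty variable left, and scoring it takes seconds, because the testes show through the body wall as large clear ovals in the posterior fat body.

The change I would put in the handbook is to sex the larvae before dissection and report males and females separately, leaving collection time, heat shock and sample size as they are. I am confident this is the best first move, though only moderately sure it will account for the split.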